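Someone counting bright spots in two-photon images of living skin might decide that few mast cells have long fluorescence lifetimes. In fact, those cells are much the dimmer group there, although they are the brighter group in unsensitized cultures. Nobody knows why, but a brightness threshold can selectively erase them.

A stringent score does something comparable in microarray searches for inherited deletions and duplications. Scores build up across neighbouring probes, so true changes covering only a few are discarded. Both filters make a class seem absent by requiring a property that it need not have.

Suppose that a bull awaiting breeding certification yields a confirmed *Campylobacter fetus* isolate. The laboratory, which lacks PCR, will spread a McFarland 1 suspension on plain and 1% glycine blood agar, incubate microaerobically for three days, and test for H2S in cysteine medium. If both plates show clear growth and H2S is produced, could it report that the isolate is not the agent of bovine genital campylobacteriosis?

The proposed exclusion rests on one boundary, and is safe only if even the least typical true cases respect it. The agent, subsp. *venerealis*, is being recognised by its sensitivity to glycine. A tolerant strain would escape notice like a dim cell or a short deletion, and an infected bull might be certified. Unlike those detection thresholds, however, this boundary must be raised to recover the missed cases.

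*Venerealis*, including its H2S-positive biovar intermedius, can grow at up to 1.1% glycine, so the result would not establish subsp. *fetus*. Report "subspecies undetermined; *venerealis* not excluded". Then test a series such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, checking this provisional cutoff against genetically typed *fetus*, *venerealis* and intermedius. Require growth above 1.1% for presumptive *fetus* and, because certification is at stake, refer the isolate for genetic confirmation whatever the plates show.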